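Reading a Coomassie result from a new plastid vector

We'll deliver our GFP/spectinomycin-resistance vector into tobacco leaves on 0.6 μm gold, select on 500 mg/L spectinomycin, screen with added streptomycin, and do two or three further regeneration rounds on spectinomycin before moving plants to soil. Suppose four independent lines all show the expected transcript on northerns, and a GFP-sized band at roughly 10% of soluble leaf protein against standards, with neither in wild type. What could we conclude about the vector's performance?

If I imagine this conclusion later proving wrong, the first thing I would suspect is leftover wild-type plastid DNA. A leaf cell holds thousands of plastid genomes, resistant copies can shelter sensitive ones, and neither a northern nor a stained gel reveals the mixture. After two or three further regeneration rounds, though, tobacco lines are usually homoplasmic or close to it. More importantly, residual wild-type copies would tend to lower expression. They could not create a band at 10% of soluble protein, and four independent lines at similar levels argue against severe, variable mosaicism. This limits what I can claim about inheritance, but it leaves the expression result standing.

Could the plants have passed selection without plastid transformation? Spontaneous spectinomycin-resistant mutants occur, but streptomycin screens them out, and they would make no transgene transcript. Nuclear insertion is also a poor explanation, because plastid expression signals work badly there and would hardly give this much protein in four separate lines.

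My last thought is the band's identity. The usual resistance protein, AadA, is close to GFP in size and would also be absent from wild type. It would have to accumulate to several percent of soluble protein to distort the estimate seriously, which is unlikely for an ordinary marker cassette. With the expected transcript present, GFP is much the likeliest identity, and fluorescence or an immunoblot would confirm it easily.

I would conclude that the vector works: it produces plastid transformants and reproducibly drives high GFP accumulation, at roughly 10% of soluble protein in the leaves sampled, within the precision of Coomassie staining. Four successful lines do not by themselves give a transformation efficiency. Before also describing them as correctly targeted, homoplasmic and stably inherited, I would run a Southern blot across the insertion site and check that their seedlings are uniformly green on spectinomycin.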